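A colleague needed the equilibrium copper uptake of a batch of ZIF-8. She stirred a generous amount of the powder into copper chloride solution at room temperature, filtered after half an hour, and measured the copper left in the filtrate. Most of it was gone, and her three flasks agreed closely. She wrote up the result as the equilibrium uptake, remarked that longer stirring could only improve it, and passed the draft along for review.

The remark about longer stirring is the part to correct. ZIF-8 can capture copper within minutes and then give some back, probably because the binding is weak and the framework collapses. At around 2.5 g/L of solid and 425 mg/L of copper, the plateau can lie 20–25% below the half-hour value. Spare powder is no protection, since it can transform too, and matching flasks show only that the reading is repeatable. Laboratories have had mixed results and the mechanism is inferred, so she should test her own system as follows.

1. Above all, she should repeat the run with samples at 5, 10, 20, 30, 45, 60, 75, 90 and 120 minutes and at 6 and 24 hours, filtering each promptly.
2. She should calculate q = (C₀ − Cₜ)V/m from the initial and current concentrations, solution volume and initial sorbent mass. The supply limit, C₀V/m, is merely a ceiling.
3. Before fitting, she should plot concentration against time. A minimum followed by a rise beyond replicate scatter indicates release.
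4. She should take equilibrium uptake from several successive late points that agree within error, listing any peak separately as transient.
5. If uptake falls, she should distrust the rate constant k and equilibrium uptake qₑ from the pseudo-second-order equation, t/q = 1/(kqₑ²) + t/qₑ, which describes only rising uptake. Curvature in t/q against t is a warning.
6. She should compare diffraction patterns before and after exposure, then weigh and digest the recovered solid to balance copper and zinc. If the phase has changed, the plateau belongs to the transformed material.

Until then, her draft should say "uptake at 30 minutes" and cite for comparison only values obtained at similar contact times and metal-to-sorbent ratios.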